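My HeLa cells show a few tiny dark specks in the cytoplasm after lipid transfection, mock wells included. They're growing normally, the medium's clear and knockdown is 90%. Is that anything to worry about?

No, that sounds harmless. The specks are most likely lipid complexes taken up into endosomes, or lipid droplets, and seeing them in the mock wells points to the reagent rather than your siRNA. With normal growth, clear medium and 90% knockdown, I'd keep the protocol as it is. They should fade over a few divisions.

If they get in the way of imaging, change the medium 4 to 6 hours after transfection or use about a quarter less reagent, checking that knockdown holds. Keep an untransfected well alongside the mock if you're studying autophagy, lysosomes or lipid metabolism, since the reagent can affect those readouts. I'd only suspect contamination if specks began multiplying between the cells or the medium turned cloudy.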